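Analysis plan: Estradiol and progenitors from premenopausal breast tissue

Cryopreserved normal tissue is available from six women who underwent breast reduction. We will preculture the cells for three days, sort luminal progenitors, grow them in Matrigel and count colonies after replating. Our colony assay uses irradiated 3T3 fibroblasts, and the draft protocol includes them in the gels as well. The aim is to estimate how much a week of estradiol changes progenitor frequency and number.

The primary comparison will omit fibroblasts from the gels. They can nearly double progenitor frequency unaided, leaving only a slight difference between vehicle and estradiol where there might otherwise be a twofold one. Densely seeded progenitors can maintain their frequency alone for two weeks.

1. We will assay each donor's sorted input for colony frequency.
2. We will seed 50,000 progenitors on 50 µL of polymerized, phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate.
3. Cultures will establish for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. They will then spend seven days without extract in ethanol vehicle, 10 nM estradiol, 500 nM fulvestrant or both compounds. Feeding every two to three days is our untested default.
5. All gels will be dissociated, counted and replated identically on feeders.

The primary outcome is the within-donor ratio of estradiol to vehicle frequency, where frequency means colonies per epithelial cell plated. Absolute expansion equals final frequency times cells recovered, divided by the product of input frequency and cells seeded. Any stromal comparison will repeat every arm with 200,000 feeders and the same epithelial density.

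Vehicle values well above input will flag background stimulation. Fulvestrant should cancel the gain. Values below vehicle will prompt a review of viability and the fulvestrant-only arm, since Matrigel may carry residual estrogen.

Spare established gels will receive 48 hours of phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or vehicle. We will measure PGR, GREB1, H19 and ESR1 together, adding treatment day seven if material allows. PGR is usually induced, but flat PGR and TFF1 alone will not trigger exclusion.

This design rests on few replicates, density may explain part of the apparent feeder effect, and other labs' findings are mixed. We will check it first by running one donor with and without feeders.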